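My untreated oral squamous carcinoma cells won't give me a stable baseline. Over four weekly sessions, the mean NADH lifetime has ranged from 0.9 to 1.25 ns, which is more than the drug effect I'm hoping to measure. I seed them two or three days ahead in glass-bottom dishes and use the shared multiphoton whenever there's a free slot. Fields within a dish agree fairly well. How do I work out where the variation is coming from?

My best bet is culture state. Two versus three days of growth changes confluence, nutrient supply and pH, all of which affect NADH. Next come temperature and pH drift on the stage, then instrument or fitting changes. Excitation wavelength matters in keratin-rich cells like yours, because keratin emits in the NADH band at about 1.5 ns and can raise the mean, especially from about 780 nm upward.

Start with your existing data. Refit everything with identical settings and plot lifetime against confluence, time since feeding and time out of the incubator. Check that wavelength, photon counts and background were comparable.

Next time, seed a fixed number exactly 48 hours before a booked slot, aiming for 60 to 70% confluence. Keep one serum lot and a narrow passage range, and test for mycoplasma. Change to fresh imaging medium an hour beforehand and hold it at 37 °C, with 5% CO2 or in medium buffered for air with 20 mM HEPES. Fix the wavelength (within 720 to 750 nm) and power, and record an instrument response and coumarin 6 in ethanol (about 2.5 ns) every session.

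To separate the causes, image sparse and dense dishes, each with fresh or spent medium, then revisit one after 30 minutes on the stage. Differences between dishes implicate culture, drift implicates the stage, and a shifting standard implicates the instrument.

If variation persists, measure the drug against a same-day vehicle control, or image each dish before and after a fast-acting drug, treating sessions as your replicates.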